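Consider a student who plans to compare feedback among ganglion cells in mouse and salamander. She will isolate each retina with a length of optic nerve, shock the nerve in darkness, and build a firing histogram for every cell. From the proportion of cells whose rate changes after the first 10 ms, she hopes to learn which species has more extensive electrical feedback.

The customary analysis counts every delayed response as feedback, which risks overstating coupling. In salamander, the slow suppression is circuit feedback, requiring both gap junctions and inhibition. The brief excitation before it usually withstands blockers of either. Mouse retina shows both phases, but their drug sensitivity there has yet to be established.

Test each phase in each species. Select cells firing spontaneously above 1 Hz, and score excitation and suppression separately against the 320 ms preceding the shock. Repeat on the same cells in 100 µM meclofenamic acid to block gap junctions. In separate experiments, block inhibition with 100 µM picrotoxin plus 1 µM strychnine.

When meclofenamic acid removes only suppression, coupling is unlikely to be the whole explanation for excitation. Calling that excitation intrinsic first requires confirmed uncoupling and tests with glutamate blockers. Loss of both phases, with antidromic and baseline firing preserved, makes coupling a candidate for both. Persistent suppression calls for independent verification of the block.

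Compare the species phase by phase, counting as electrical feedback only the responses shown to depend on coupling.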